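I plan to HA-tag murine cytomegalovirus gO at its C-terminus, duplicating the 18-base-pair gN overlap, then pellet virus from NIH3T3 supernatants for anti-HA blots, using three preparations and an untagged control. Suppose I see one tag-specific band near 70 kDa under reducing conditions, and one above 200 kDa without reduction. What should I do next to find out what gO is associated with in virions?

The obvious reading is that gO, at about 70 kDa, is present in virions as part of a disulfide-linked complex. The likeliest partners are gH and gL, as in human cytomegalovirus, and their combined mass with gO would fit a band above 200 kDa.

Could the tagged virus be misleading you? The main risk was disrupting gN, and duplicating the overlap preserves its coding sequence. HA adds only nine residues, and a tag that seriously misfolded gO would tend to keep it in the endoplasmic reticulum. You would instead be seeing it in released material, as one discrete complex, across three preparations. A modest effect on growth could lower your yield, but would be very unlikely to give gO different covalent partners.

The reading holds, so go on to identify the partners. Lyse pelleted virions in a mild detergent such as 1% Triton X-100, with protease inhibitors and no reducing agent, adding N-ethylmaleimide to prevent disulfide shuffling. Immunoprecipitate with anti-HA, processing the untagged virus in parallel. Run the eluates without reduction, excise the band above 200 kDa and the matching control region, and identify the proteins by mass spectrometry. Analysing some of the whole eluate will also pick up noncovalent partners. If antibodies are available, confirm by blotting for gH and gL, which should comigrate with HA in the large band and separate to their own sizes on reduction.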